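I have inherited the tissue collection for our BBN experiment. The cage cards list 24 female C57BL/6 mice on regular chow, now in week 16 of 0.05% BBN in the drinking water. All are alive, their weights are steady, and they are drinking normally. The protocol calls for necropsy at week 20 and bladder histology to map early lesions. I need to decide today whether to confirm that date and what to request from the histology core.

My first thought is whether the bladder is the right organ for females on BBN. In BALB/c females on this dose and chow, cancer usually arises in the renal pelvis or ureter, and wasting and deaths before week 20 are common. For that strain I would bring the date forward and section both upper tracts.

But these cards say C57BL/6. Upper tract tumors are not expected in that strain over this period, and the females develop bladder disease more slowly than the males. Healthy animals at week 16 fit that picture, so I will confirm week 20.

At necropsy I will do the usual gross inspection, inflate each bladder with formalin, and bisect it after fixation. I will request paraffin embedding and H&E sections, coded for blind scoring of hyperplasia, dysplasia, carcinoma in situ and invasion. Each count goes over the number of bladders examined. Finding few invasive tumors would be unsurprising, and would suit a project on early lesions. Until then, routine weighing and welfare checks will continue.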